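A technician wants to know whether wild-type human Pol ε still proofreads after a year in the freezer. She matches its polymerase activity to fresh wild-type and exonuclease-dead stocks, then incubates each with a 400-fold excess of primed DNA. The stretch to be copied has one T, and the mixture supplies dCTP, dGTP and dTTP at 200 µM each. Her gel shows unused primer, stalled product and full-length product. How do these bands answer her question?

With DNA in excess, each extended primer represents roughly one encounter, ending in stalling (S) or completion (F). Unused primer tested nothing, so percent bypass is 100 × F / (F + S). Proofreading removes wrong insertions, lowering F.

That last step fails at template C, where wild type, mainly inserting A, passes about as often as exonuclease-dead enzyme. Her base is T, so the ordinary reading applies: bypass rising toward the dead control indicates lost proofreading. Because laboratories report mixed results, check that the fresh controls differ, then score the stored stock.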